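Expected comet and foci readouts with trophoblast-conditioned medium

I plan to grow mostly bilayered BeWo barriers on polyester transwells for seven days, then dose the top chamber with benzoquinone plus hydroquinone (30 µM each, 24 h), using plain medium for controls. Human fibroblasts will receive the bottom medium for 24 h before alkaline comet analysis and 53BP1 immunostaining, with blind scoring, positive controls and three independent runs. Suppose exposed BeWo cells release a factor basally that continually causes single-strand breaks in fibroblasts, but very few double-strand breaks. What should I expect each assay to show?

I first wonder what else distinguishes the exposed bottom medium from its control. The chemicals could injure the barrier and leak through, and molecules this small may also cross intact cells. With typical chamber volumes, though, complete equilibration would give only roughly 7 to 10 µM of each. Benzoquinone reacts rapidly with cellular and medium thiols, and hydroquinone oxidises over the day, so I expect considerably less to survive. To change the pattern, that residue would have to cause substantial double-strand breakage, which seems unlikely. A permeability check and measurement of basal carryover would mainly help attribute the damage to a released factor.

Could repair erase the single-strand breaks before I look? They reseal quickly, but continual production maintains a steady excess at harvest. Replication could convert some into double-strand breaks, though the premise that these remain rare limits that contribution.

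I therefore expect increased alkaline comet tail DNA relative to fibroblasts given control-conditioned medium, because alkaline unwinding reveals single-strand breaks and alkali-labile sites. I expect 53BP1 foci to stay at or near control levels, perhaps rising slightly in cycling cells, because they mainly mark double-strand breaks. With working positive controls, a positive comet and essentially negative foci result would be consistent with each other.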